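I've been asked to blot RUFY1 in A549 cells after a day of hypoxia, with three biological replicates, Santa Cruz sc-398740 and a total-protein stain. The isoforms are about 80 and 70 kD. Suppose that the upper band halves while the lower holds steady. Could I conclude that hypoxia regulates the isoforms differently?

That story identifies each band purely by mobility, and unlike things can move alike. Agreement with the literature makes this easy to miss, as when a protein hexamer elutes from a sizing column like the published tetramer. My steady "short isoform" could be some other protein, in which case I'd be inventing selective regulation.

In HeLa, the 70 kD band from this antibody is non-specific, since RUFY1 knockdown lowers only the 80 kD one. I can only suspect that in A549, so I'll run an all-isoform knockdown beside control lysate, using our antibody lot. If the lower band stays despite good depletion, I'll quantify the upper alone and report a fall in long-isoform RUFY1, leaving the short isoform and the total undetermined.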